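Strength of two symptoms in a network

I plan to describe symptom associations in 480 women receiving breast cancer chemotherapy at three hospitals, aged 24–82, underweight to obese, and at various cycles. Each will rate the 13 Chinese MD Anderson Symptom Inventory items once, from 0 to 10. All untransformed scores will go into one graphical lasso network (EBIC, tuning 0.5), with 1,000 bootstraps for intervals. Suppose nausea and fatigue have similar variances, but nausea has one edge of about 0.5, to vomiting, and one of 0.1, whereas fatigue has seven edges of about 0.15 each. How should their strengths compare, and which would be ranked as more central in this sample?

Fatigue would rank as more central, with a strength of about 1.05 against about 0.6 for nausea.

Strength is the sum of the absolute weights of a node's edges. Fatigue has 7 × 0.15 = 1.05, while nausea has 0.5 + 0.1 = 0.6. Nausea has the strongest single link, but fatigue's many modest links add up to about 1.75 times as much. Their similar variances mean that restricted range is not an evident reason for the gap.

Mixing ages, body sizes and chemotherapy cycles could contribute to some edges if those factors shift several symptoms together. However, each edge is already conditioned on the other eleven symptoms, which absorbs much of any shared shift in severity. Your aim is also to describe associations in this mixed sample, so differences among these women are a legitimate part of what you are describing, and the ranking stands.

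Report fatigue as having the higher strength in this sample, and use the bootstrap interval for the difference, estimated at 0.45, to express its precision.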